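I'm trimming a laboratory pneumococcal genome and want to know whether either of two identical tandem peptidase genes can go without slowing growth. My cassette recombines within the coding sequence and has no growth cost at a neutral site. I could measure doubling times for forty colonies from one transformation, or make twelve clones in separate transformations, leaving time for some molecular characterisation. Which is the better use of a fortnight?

Marker burden is what most people would query, but your neutral-site result covers that. I would look instead at the fact that two distinct edits earn the same resistance. When outcomes are indistinguishable at selection, a large harvest can consist of one outcome many times over.

Your forty colonies could all be disrupted in a peptidase copy that contributes little. They would grow normally, you would mark either copy as expendable, and your final deletion might remove the one doing the work.

Choose the twelve, and spend the spare time locating their insertions. Identical neighbours can give knockouts at sharply different frequencies, and the copy supporting the trait may be missing altogether, so normal growth in any number of unmapped clones doesn't make the two interchangeable. The evidence for this skew is narrow and its cause unknown, so I can't predict your ratio.

For each clone, amplify from beyond the insertion site to a primer outside the duplication for the first copy, and to one across the junction for the second. Check that both repeats are still there. If you have both mutants, compare their doubling times. If one never appears, its share could be anywhere from zero to about 22%, at 95% confidence, and you haven't shown that it is essential. Try anchoring an arm in sequence unique to its position, a sensible though untested approach, and keep that copy in your design until you have tested its loss.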